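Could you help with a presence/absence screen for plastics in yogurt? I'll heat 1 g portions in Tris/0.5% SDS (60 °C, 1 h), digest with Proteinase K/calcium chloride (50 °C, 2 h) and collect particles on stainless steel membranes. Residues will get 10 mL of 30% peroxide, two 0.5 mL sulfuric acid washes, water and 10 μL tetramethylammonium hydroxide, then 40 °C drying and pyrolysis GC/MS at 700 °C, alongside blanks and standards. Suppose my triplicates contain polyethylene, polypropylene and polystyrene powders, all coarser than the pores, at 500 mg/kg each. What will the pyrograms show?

A plastic particle first spends three hours in warm detergent and protease, which strip away milk protein and fat but cannot cleave its carbon backbone. It remains solid and, being larger than the pores, stays on the membrane. Peroxide and brief acid washes may oxidize its surface or lightly sulfonate polystyrene, but erasing the signal would require altering nearly the whole particle. Drying at 40 °C changes little, so it reaches the pyrolyser essentially intact. Each portion supplies 500 μg of each polymer, so even 90% loss would leave ample material.

Any milk fat travelling with it could yield alkenes and alkanes resembling polyethylene products. However, the clean-up reduces fat, and tetramethylammonium hydroxide converts much of the remainder to distinguishable methyl esters on heating. Residual fat is unlikely to obscure the long-chain pattern from this much polyethylene.

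All three polymers should therefore be clearly detected in each replicate. Polyethylene will give repeating alkadiene, alkene and alkane triplets, polypropylene will give 2,4-dimethyl-1-heptene and larger branched oligomers, and polystyrene will give styrene with its diagnostic dimer and trimer. These should match the standards and greatly exceed the blanks, with a high split ratio advisable to avoid overload.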